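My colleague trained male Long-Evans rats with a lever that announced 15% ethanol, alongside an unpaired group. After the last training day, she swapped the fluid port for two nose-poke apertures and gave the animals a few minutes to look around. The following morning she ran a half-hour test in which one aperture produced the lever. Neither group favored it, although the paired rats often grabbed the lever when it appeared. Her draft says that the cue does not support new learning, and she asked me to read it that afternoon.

Such data can arise either when a cue is ineffective or when testing stops before its effect emerges. With ethanol cues, conditioned reinforcement may be visible only on the second and third days, or not before the fourth, and sometimes only among sign-trackers, which engage the lever during training.

My main request was therefore three more daily tests without ethanol. She should calculate paired (active − inactive) minus unpaired (active − inactive) for each, and model group, aperture and session jointly. Her comparisons, including sign-trackers versus other paired rats, should be chosen now and corrected for multiplicity.

Her brief habituation does not rescue the conclusion, because a first test can still miss after it. Nor should she write that exploration concealed a preference, as that account is unproven and slow instrumental learning fits too. The lever grabbing shows attraction, which falls short of demonstrating reinforcement.

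I added that the evidence is mixed. The lag comes from one laboratory, and food cues in others commonly succeed in a single session with no mention of habituation. Her full series will check whether it occurs here.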